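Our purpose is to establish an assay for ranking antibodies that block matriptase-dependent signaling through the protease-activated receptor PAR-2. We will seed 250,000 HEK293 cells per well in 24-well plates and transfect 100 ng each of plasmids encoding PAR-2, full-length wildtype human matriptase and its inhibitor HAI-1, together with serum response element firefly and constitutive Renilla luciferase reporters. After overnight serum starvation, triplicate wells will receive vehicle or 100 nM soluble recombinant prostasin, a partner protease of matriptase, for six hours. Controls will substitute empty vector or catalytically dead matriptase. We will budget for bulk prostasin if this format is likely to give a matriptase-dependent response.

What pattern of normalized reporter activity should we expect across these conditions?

HAI-1 supports matriptase trafficking and restrains its activity, but it also inhibits prostasin, so my first question is whether it would absorb the stimulus. Assuming 0.5 mL per well, 100 nM prostasin is 50 pmol, or thirty trillion molecules. Even half a million cells carrying several million HAI-1 molecules each would supply less than a tenth of that. Prostasin should remain in excess. HAI-1 will capture some newly activated matriptase, but the protease shares a membrane with PAR-2, and receptor cleavage is irreversible, so brief activity can still signal.

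Matriptase also autoactivates, which could raise the baseline or desensitize PAR-2 overnight. That would worry me without the inhibitor. With HAI-1 cotransfected at equal plasmid mass, spontaneous activity should be restrained enough to leave both zymogen and intact receptor available for stimulation.

Could prostasin signal without the transfected matriptase? It is a poor direct activator of PAR-2, and HEK293 cells have little endogenous matriptase, so I expect only a small background response. The dead mutant can be cleaved by prostasin but cannot then cut the receptor, and both controls will reveal any bypass.

The serum response element also responds to growth factors and general cell condition. Overnight starvation lowers that input, Renilla corrects for transfection differences, and six hours is enough for firefly luciferase to accumulate without much change in cell number. I see nothing there that would mimic dependence on an intact matriptase active site.

I therefore expect low normalized activity with empty vector and dead matriptase, changing little when prostasin is added. Wildtype matriptase with vehicle should sit at or modestly above that baseline, and wildtype matriptase with prostasin should be clearly highest, plausibly by severalfold. I am fairly confident of that ordering and less sure of the size. The format is likely to give a matriptase-dependent response, so go ahead as planned and budget for the prostasin.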